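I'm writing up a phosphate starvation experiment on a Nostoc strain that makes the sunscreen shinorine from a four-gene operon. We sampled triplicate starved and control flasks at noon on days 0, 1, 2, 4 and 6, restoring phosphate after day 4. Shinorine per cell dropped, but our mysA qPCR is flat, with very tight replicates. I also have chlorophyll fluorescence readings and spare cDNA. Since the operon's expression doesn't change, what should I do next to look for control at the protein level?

Thaw that cDNA before starting protein work. Your flat result describes mysA alone. The other three transcripts could have fallen or risen despite sharing its promoter, and tight replicates cannot reveal that. Evidence for such splits is limited, but checking takes only three more primer pairs.

Put an amplicon inside each remaining gene, verify near-perfect efficiency, and run every day's samples. Subtract the mean reference Cq from each target Cq to get ΔCq. Control minus starved ΔCq is then your log2 fold change. Graph each gene with its intervals beside shinorine and fluorescence, remembering that physiology may trail by a day.

Test agreement with this model:

ΔCq ~ gene * treatment * day + (1|flask) + (1|RNA sample)

Look at gene-by-treatment and the three-way term. If a gene departs from mysA, see whether their Cq difference shifts with starvation, which removes reference error, and repeat with another amplicon.

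Write "expression was unchanged" only if every gene's interval rules out a change that matters. If one falls ahead of shinorine, follow that lead first.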